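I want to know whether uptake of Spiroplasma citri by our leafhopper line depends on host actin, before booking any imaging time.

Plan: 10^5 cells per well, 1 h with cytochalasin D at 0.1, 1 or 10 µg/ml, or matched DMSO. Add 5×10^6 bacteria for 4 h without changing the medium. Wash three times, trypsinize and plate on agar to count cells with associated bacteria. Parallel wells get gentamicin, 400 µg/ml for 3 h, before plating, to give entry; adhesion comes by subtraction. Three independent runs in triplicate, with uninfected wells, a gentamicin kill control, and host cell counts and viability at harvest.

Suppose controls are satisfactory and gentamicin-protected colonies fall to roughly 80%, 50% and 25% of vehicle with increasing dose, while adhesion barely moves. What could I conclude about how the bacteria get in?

My first thought is that the bacteria spend four hours in cytochalasin D too, so I should ask whether it could lower their colony counts directly. Spiroplasma has no wall and relies on MreB, an actin relative, for its shape and movement. But MreB is only distantly related to eukaryotic actin and is not a recognised target of this drug. To explain the result by toxicity, the top dose would have to remove about three quarters of the viable bacteria, and that should also pull down the total cell-associated colonies, which come from the same exposure. Those hold up. A motility defect that spares both survival and attachment yet cuts entry fourfold is conceivable, but it is much less likely than the drug acting on its known host target.

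Next I wonder whether the protected count could fall without entry falling. Cytochalasin rounds cells up, so they might wash away, or damaged cells might admit gentamicin during three hours at a high concentration. Again, the loss would have to be large and graded with dose. Satisfactory host counts and viability at harvest, together with steady adhesion, argue against that. The kill control covers survival of exposed bacteria, and modest gentamicin uptake common to all wells would lower absolute recovery without producing this dose response.

I would conclude that efficient entry of S. citri into this line depends on host actin polymerisation, while attachment is largely independent of it. Entry is roughly halved at 1 µg/ml and cut by three quarters at 10 µg/ml. The remaining quarter need not represent a second route, since inhibition may be incomplete, and the experiment does not distinguish phagocytosis, macropinocytosis and other actin-assisted endocytosis. It is a sound reason to book the imaging and look for actin gathering at entry sites.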